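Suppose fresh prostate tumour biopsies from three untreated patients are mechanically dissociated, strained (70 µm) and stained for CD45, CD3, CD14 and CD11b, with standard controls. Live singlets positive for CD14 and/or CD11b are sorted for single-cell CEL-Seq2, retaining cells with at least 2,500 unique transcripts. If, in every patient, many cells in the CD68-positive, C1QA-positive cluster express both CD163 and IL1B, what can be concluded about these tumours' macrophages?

CEL-Seq2 counts polyadenylated transcripts in each sorted well. The question is therefore whether CD163 and IL1B messages could share a well if no macrophage in the tumour expressed both.

Epithelial or stromal cells could slip through the sort, but they would carry keratins, KLK3 or collagens and form their own clusters. Although CD68 alone is not entirely specific, C1QA together with CD163 is strong evidence of macrophage identity. To create the result, contaminants would have to dominate a myeloid cluster in all three patients while expressing genes they largely lack, which is implausible.

A well could instead contain a CD163-positive macrophage plus an IL1B-positive monocyte, or some free RNA. Singlet gating usually leaves only a small percentage of doublets, and sorting into individual wells transfers little surrounding fluid. These sources would give occasional double positives or trace counts, rather than many co-expressing cells. At a threshold of 2,500 transcripts, dropout is more likely to hide co-expression.

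Handling deserves more thought, because IL1B is rapidly inducible and a macrophage could switch it on after biopsy. The main opportunity for that is prolonged warm enzymatic digestion, which this protocol avoids. With prompt processing and the usual cold staining and sorting, some induction remains possible, but it is unlikely to create the whole pattern. A long warm delay, or IL1B confined to cells rich in FOS and heat-shock transcripts, would be a reason to reconsider.

The supported conclusion is that many of the macrophages recovered from these three tumours co-express a conventional M2 marker and an inflammatory, M1-associated gene. They do not divide neatly into M1 and M2 classes, and CD163 alone should not be read as marking a purely anti-inflammatory state. This is a finding about transcripts, which does not establish IL-1β secretion or an effect on tumour growth.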